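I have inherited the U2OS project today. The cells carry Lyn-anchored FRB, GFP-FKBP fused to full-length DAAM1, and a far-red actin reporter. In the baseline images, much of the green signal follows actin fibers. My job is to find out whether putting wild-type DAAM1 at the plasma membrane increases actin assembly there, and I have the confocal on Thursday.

Ordinarily I would just add rapamycin, but that only captures protein able to diffuse to the anchor. If actin holds DAAM1 back, I could mistake poor delivery for autoinhibition. Waiting a day would be toxic.

I'll therefore pilot rapamycin with free FKBP in another color. If both proteins move, rapamycin suffices, and if neither does, I'll check the drug and anchor. If DAAM1 alone stays behind, I must release it from actin.

In that case, I'll take a baseline and add 1 µM rapamycin plus 500 nM latrunculin A. Imaging at least every minute, I'll wait for membrane DAAM1 and short-lived, micron-sized actin nodes, probably 15–20 minutes. Then come three washes within about three minutes, using warm medium with 1 µM rapamycin and no latrunculin. The last wash stays on. I must resume imaging immediately, since regrowth starts within two to three minutes.

I'll follow actin in the outer micron and the cytoplasm, separately and as a ratio, against cells pulsed and washed without rapamycin. My conclusion will apply to recovering cells only.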